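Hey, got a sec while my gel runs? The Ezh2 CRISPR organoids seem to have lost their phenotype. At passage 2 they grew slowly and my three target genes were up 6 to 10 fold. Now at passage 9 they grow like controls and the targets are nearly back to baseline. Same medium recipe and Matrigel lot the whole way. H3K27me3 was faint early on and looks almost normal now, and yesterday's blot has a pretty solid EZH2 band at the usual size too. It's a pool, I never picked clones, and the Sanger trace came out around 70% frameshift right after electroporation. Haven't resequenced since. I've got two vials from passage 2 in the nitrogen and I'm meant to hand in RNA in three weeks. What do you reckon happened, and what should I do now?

Cells with working Ezh2 have almost certainly outgrown your slow knockouts. At 70% frameshift, the pool had plenty of wild-type or in-frame alleles, and the returning EZH2 and H3K27me3 fit.

Thaw one vial now, with matched controls, and harvest within one or two passages, taking RNA, DNA and protein together. Sanger that DNA alongside passage 9 and compare by ICE or TIDE. Submit if frameshifts remain near 70%, H3K27me3 is low and your targets are up. Check the freezer for leftover passage 2 RNA, too.

As backup, electroporate fresh organoids this week and harvest at 10 to 14 days, which also gives you an independent replicate. Clones won't be ready in time, so save the second vial for that, and pick the small organoids when you do.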